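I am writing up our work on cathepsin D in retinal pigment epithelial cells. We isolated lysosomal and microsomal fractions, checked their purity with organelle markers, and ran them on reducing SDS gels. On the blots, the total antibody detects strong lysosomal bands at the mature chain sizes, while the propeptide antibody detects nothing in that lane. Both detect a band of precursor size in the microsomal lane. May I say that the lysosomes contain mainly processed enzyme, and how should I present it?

Go ahead and describe the lysosomal enzyme as mainly processed. A missing propeptide signal is ambiguous in fixed cells, where a fold or binding partner can keep the antibody from reaching intact precursor. In that setting you would need to stain cells lacking the cleaved form before interpreting the mismatch. Your fractions were denatured and reduced before probing, which removes that kind of concealment. You also identify the products by size, and the microsomal lane shows that the propeptide antibody works.

For the figure, show both blots over the full range of precursor and mature sizes, with the organelle markers underneath. Choose unsaturated exposures within the linear range, subtract local background, and measure the bands detected by the total antibody. Divide the processed signal by the sum of processed and precursor signals in each lane, and show the value for each independent preparation. Treat that proportion as approximate, because the forms may transfer differently. In the text, say that precursor was undetectable in the lysosomal fraction under your conditions.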